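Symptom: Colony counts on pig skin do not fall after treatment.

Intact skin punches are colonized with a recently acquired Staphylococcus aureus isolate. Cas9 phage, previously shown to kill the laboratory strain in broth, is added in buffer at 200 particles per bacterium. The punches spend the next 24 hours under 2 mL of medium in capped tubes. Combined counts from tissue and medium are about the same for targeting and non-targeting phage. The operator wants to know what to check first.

Phage-delivered Cas9 kills only after the bacterium has made the nuclease and its guide, and killing takes hours. On exposed skin, a small dose of buffer evaporates in about a quarter of an hour, which probably stalls expression and is the reason for using hydrogel there. These punches were submerged throughout. Drying cannot explain the result, so keep the buffer and work through the usual checks.

1. Repeat the broth killing assay with the new isolate, running the laboratory strain alongside it. Success against one strain does not establish activity against another.
2. If only the new isolate survives, confirm that it carries the guide's target and adjacent PAM, and that the phage can adsorb and deliver DNA to it.
3. If both survive, retiter the stock and verify the construct.
4. If both die, test killing in the explant medium and recount the bacteria present at dosing. Particles needed equal that count multiplied by the intended particles per bacterium.

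Record the present result as no detectable guide-specific killing under these conditions.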